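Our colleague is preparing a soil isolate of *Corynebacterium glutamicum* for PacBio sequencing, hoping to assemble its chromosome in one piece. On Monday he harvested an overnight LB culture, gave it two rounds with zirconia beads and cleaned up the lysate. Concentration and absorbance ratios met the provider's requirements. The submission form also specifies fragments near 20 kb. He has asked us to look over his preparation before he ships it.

Neither measurement reveals length, and bead-beaten DNA from this species may be only 2–8 kb. He should run a low-percentage gel and expect to start again. Merely omitting the beads will not do, because the envelope withstands detergent lysis.

The important change is adding Zymolyase to a detergent mixture. Although this bacterium has no yeast glucan, commercial Zymolyase includes protease that may help breach it.

For the repeat, he should collect 25 ml of saturated culture and resuspend it in 2 ml of buffer made with SDS, Triton X-100 and Tween-80 (2% each), NaCl (250 mM), EDTA (2 mM), DTT (5 mM) and RNase A (1 mg/ml), plus 30 units of Zymolyase 100T. Half an hour at 50°C, intended to encourage proteolysis, precedes three hours at 37°C. The lysate should turn viscous. Phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation follow, using inversion and wide-bore tips.

About 20 kb is a reasonable expectation. Because the evidence covers a single isolate, he should process an enzyme-free tube alongside and size both extracts.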